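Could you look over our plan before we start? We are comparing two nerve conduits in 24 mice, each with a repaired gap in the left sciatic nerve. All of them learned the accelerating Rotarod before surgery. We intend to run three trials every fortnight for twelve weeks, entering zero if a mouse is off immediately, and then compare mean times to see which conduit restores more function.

Add an "attempted" column before you begin. Mice that simply let go would otherwise look disabled, blurring any difference between conduits. Their forelimbs are intact, so require a forepaw grip and visible effort, judged blind. Enter the time for every attempt, including zero for immediate failure. Otherwise, check for pain, rest the mouse and retry twice, then mark refusal without a time. Commit now to averaging attempts, tabulating refusals per conduit, and checking whether counting them as zeros changes your answer. Neither this criterion nor your refusal rate is established, so pilot it on film.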